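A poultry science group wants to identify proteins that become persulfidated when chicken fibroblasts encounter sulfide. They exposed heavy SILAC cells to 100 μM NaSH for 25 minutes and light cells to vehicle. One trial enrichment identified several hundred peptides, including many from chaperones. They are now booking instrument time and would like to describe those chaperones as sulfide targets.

**Question 1. Does the list establish sulfide targets, and what should the group do first?**

It does not, because untreated cells also yield many enriched peptides. A short NaSH exposure can increase almost no sites measurably, even in an assay where polysulfide or hours of GYY4137 increases most. Sulfide cannot directly modify reduced thiols, although cells can still respond to it. The group should first pilot NaSH against vehicle in these fibroblasts, alongside 200 μM Na₂S₄ for 30 minutes as a polysulfide positive control.

**Question 2. How should they produce and analyze the ratios?**

They should run four replicates with label swaps, quench with trichloroacetic acid, and label with iodoacetyl-biotin under denaturing conditions. Next they mix each SILAC pair, digest, reserve some input, and capture on streptavidin. TCEP releases the persulfide peptides, which are then alkylated with iodoacetamide. Counting bead-retained peptides with both chemical labels checks for disulfide-linked false positives and should give about 1-2%.

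They discard eluted peptides lacking cysteine and divide the remaining ratios by the median for non-cysteine input peptides, since centering the eluate would hide a general rise. A hit needs values in three replicates, at least a 1.3-fold increase, and p ≤ 0.05 by one-sample t-test of log ratios. Sparse hits remain doubtful unless they survive multiple-testing correction.

**Question 3. What would a flat NaSH distribution mean?**

Beside a shifted polysulfide distribution, it supports a real lack of detectable induction, although rare sites could be missed. They could then map susceptible sites with polysulfide or explore other sulfide doses and times. Two flat distributions call for checking reagents, enrichment, and normalization.

Chicken cells may well respond, because the site-level expectation rests on one human line. Elsewhere, sulfide salts can clearly raise total persulfidation after 1 to 24 hours, and why outcomes differ is untested. A tag-switch gel of identically treated fibroblasts would show whether a flat result holds across assays.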